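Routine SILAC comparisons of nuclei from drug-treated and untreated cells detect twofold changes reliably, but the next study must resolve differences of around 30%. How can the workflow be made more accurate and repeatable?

The biggest gains will come from more biological replicates and mixing cells before isolating nuclei. A 30% increase is 0.38 log2 units, so aim for a between-replicate standard deviation of 0.2 or less.

1. Measure your noise by taking three untreated heavy/light mixtures through the whole workflow. Include a known 1.3:1 mixture, checked before normalization, to test accuracy.
2. Plan on six to eight independent replicates, swapping labels in half, and refine that number from the pilot and existing drug data, allowing for multiple testing.
3. Confirm at least 98% incorporation, and add about 200 mg/L proline to suppress arginine conversion.
4. Standardize confluence, vehicle, treatment time and lysis. Mix equal cell numbers at harvest so that both conditions share preparation losses.
5. Collect more peptides per protein using about eight high-pH fractions, and require at least three ratio measurements.
6. Median-normalize and test with limma at a 5% false discovery rate. Avoid a 1.3-fold cutoff, which would discard about half of the true 30% changes.

Keep some of each whole-cell mixture to distinguish relocation from altered expression, and check cell-cycle profiles, because a modest arrest can shift many nuclear proteins this much. If important candidates remain borderline, measure them by parallel reaction monitoring in fresh replicates.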